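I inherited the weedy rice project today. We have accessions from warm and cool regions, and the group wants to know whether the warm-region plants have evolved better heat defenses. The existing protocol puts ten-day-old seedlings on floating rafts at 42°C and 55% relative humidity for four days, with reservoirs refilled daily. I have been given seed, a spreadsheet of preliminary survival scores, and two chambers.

What would kill these plants? The roots are in water, but the shoots could still lose it faster than it arrives. Four days of that could be lethal, so the spreadsheet may partly rank water retention.

I'll start with vapor pressure deficit, 0.6108 × exp[17.27T/(T + 237.3)] × (1 − RH/100), with T in °C. Our settings give 3.7 kPa, against 1.7 at 28°C and the same humidity. We have been adding a drying treatment along with the heat.

The best use of my second chamber is therefore near-saturated air, with every accession tested at both humidities and reservoirs kept full. I lose evaporative cooling, but I still expect more survivors there. I'll pilot three and four days to avoid all-dead or all-alive groups, then do three independent runs of about 50 seedlings per group, swapping chambers between runs. Scoring comes after ten days of recovery.

I also need leaf relative water content from spare plants: 100 × (fresh weight − dry weight)/(turgid weight − dry weight), soaking overnight for turgid weight. Differences could take 24 hours to show, so I'll sample through at least 36. Stomatal conductance and density go on the same schedule.

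Then I'll compare accession gaps between humidities. If a warm-region advantage contracts in wet air, water conservation is probably part of it. Whatever persists suggests another defense, so I'll freeze tissue within the first half hour of heating to check heat shock protein induction.

Finally, I'll record leaf and solution temperatures. If the drier plants are no hotter but lose more water and die more often, dehydration probably matters more than cooling.

I'm extrapolating from one heat-sensitive japonica and its mutant, without leaf temperatures, so weedy rice could differ. Nor will this tell me what happens in fields or at flowering.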